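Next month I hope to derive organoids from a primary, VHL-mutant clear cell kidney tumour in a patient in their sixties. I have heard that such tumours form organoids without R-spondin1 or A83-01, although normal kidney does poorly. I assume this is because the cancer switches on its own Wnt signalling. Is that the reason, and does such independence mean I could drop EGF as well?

The difference is real: these tumours form organoids without either supplement, and withdrawing either one reduces normal kidney growth. Independence from Wnt and other niche signals is only a possible explanation, so don't assume your tumour activates Wnt itself. Nearly all such lines still require EGF.

Start with 50 ng/mL EGF and no R-spondin1 or A83-01. Two or three passages later, compare the VHL variant fraction against the surgical sample. Continue if it holds up. If it falls away, suspect normal overgrowth and try genotyping individually picked organoids first.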